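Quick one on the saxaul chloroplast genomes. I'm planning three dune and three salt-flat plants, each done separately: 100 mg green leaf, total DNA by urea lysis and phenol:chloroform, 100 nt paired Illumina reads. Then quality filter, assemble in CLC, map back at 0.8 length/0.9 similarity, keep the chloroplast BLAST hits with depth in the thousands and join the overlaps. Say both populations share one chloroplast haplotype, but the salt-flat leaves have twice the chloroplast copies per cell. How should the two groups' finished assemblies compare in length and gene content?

I start from what doubling the copy number changes. It gives me more reads of the same sequence, somewhat less than twice the chloroplast share of each library, but no new sequence. With depth already in the thousands, both groups are far beyond what assembly needs, so the extra reads shouldn't recover anything missing from the dune plants.

I do wonder about mitochondrial DNA, since it comes along in a total extract and often carries chloroplast-derived stretches that would pass BLAST and map at 0.9 similarity. Could it be joined in and look like an insertion, especially in the dune samples? It would need depth approaching that of the chloroplast contigs. In green tissue it is usually lower by roughly tenfold or more, so mitochondrial contigs should fail the depth filter, and their reads should be outvoted in shared stretches. A twofold shift is unlikely to close that gap. A false join would also show an abrupt drop in depth on mapping back.

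The inverted repeat will probably assemble as one contig at about double depth, so I would need to place it twice when joining. That applies equally to both groups and doesn't depend on copies per cell.

So I expect all six finished assemblies to have the same length, roughly 150 kb, with the same genes in the same order. The salt-flat difference should appear only as greater chloroplast depth relative to nuclear depth. If one assembly differed, I would check its joins before reading any biology into it.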